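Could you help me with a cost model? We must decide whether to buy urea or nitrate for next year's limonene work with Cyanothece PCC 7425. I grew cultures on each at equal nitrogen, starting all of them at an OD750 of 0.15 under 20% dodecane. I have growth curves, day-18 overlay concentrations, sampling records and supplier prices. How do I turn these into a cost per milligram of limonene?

Repeat the urea measurement before pricing it. In this strain, dodecane present from inoculation inhibits dilute urea cultures while largely sparing nitrate cultures. Your model would charge urea for a loss that is partly avoidable.

1. On both nitrogen sources, run triplicates with dodecane added at inoculation, at 72 hours or never. Supply 1 mM urea or 2 mM nitrate initially and about every four days. The wait probably loses little limonene and protects the growth that later production depends on.
2. Divide each overlaid culture's growth by that of its solvent-free match. If delayed urea cultures remain inhibited, try a longer wait or more inoculum.
3. Multiply final overlay concentration by remaining overlay volume, add the limonene withdrawn in samples, and divide by culture volume.
4. Take each medium's best titer and divide its full running cost per liter by that figure.

Urea may still deliver only half the nitrate titer or less, so cheaper nitrogen need not mean cheaper limonene. The three-day interval has only limited support, so budget from the gain you measure.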